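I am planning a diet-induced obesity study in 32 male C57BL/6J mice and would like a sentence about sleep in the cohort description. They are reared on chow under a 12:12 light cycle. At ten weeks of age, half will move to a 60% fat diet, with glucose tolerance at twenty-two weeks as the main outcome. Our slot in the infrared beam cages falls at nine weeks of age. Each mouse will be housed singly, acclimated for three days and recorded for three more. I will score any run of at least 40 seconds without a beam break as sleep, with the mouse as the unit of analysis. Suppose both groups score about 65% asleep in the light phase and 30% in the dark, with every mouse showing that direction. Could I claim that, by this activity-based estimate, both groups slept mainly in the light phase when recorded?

Beam breaks record movement, so a mouse that is awake but still, or grooming between beams, can be scored as asleep. That could inflate your percentages, and perhaps more in one phase than the other. The 40-second rule removes brief pauses, though, and your gap is 35 percentage points. To erase it, misclassified wakefulness would have to occupy over four more hours of the light phase than of the dark. That is implausible in healthy mice of a strongly nocturnal strain, and your wording already tells the reader that the estimate comes from activity.

Being alone in an unfamiliar cage can alter sleep, but three days of acclimation should take care of most of the novelty, and you are only describing the animals when recorded. A faulty cage or a few unusually quiet mice cannot explain a direction seen in all 32. Using the mouse as the unit also avoids treating repeated days as independent animals.

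The timing would matter if you wanted to say anything about diet, since high-fat feeding can shift activity and sleep across the day. At nine weeks, both groups are still eating chow, so the recording says nothing about how they will sleep at twenty-two weeks. For a cohort description, however, a baseline is what you need. Nor are you claiming that the groups are statistically equivalent, only that each shows the same broad pattern. With equal twelve-hour phases, your figures give about 7.8 hours of estimated sleep in the light and 3.6 in the dark, so roughly two thirds falls in the light.

Yes, you can make that claim with confidence, and it needs no EEG or additional recording. You could write, “At nine weeks of age, before the diets diverged, both groups slept mainly in the light phase, as estimated from periods of at least 40 seconds without a beam break (about 65% of the light phase and 30% of the dark phase).”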